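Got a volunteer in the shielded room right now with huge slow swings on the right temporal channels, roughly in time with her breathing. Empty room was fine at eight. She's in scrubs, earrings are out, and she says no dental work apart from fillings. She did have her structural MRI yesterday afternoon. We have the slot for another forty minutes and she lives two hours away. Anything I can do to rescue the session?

You can probably save it. My bet is that yesterday's MRI magnetised something small, such as dental material or residue in her hair, which moves as she breathes. Spend ten minutes at most on this:

- Slide her out of the helmet while watching the traces. If the swings persist with her well away, remove anything added to the room since eight and retune the affected sensors.
- If they vanish, check for a forgotten hairpin, extensions, an upper ear piercing or a bra with wires or clasps. Wipe off makeup and hair product, and check electrodes on that side.
- Put her back and have her hold her breath, then move her jaw with her head still. Large swings with jaw movement point to the teeth.
- If you have a handheld degausser, confirm she has no implants and use it outside the room, following your local procedure. Pass it over the right jaw and temple, then withdraw it slowly to a metre or more before switching off.

Then record regardless, with her head padded snugly and the most important condition first. Provided the channels aren't saturating, tSSS or ICA usually handles this well, and a 0.5 to 1 Hz high-pass helps if you don't need slow responses. If they saturate, position her slightly further from that side.

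Grab two minutes of empty room afterwards, and book future MEG sessions before the MRI.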